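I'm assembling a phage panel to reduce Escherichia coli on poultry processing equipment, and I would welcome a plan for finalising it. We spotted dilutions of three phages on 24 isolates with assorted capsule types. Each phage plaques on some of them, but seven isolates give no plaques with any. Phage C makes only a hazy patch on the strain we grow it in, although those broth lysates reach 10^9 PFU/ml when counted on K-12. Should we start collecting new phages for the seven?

Phage C multiplies well in a strain on which it makes no plaques. Your plates have therefore already missed one real host, and they could be missing others among the seven. This happens in Acinetobacter baumannii, possibly because capsule production differs between agar and broth. The cause is unproven and the frequency in your E. coli is unknown, so test all 21 pairs before collecting anything.

First, assign each phage a strain on which it gives countable plaques, such as K-12 for phage C. Everything depends on this choice, because titrating on the test isolate could hide any progeny.

On day zero, put 60 µl of overnight culture into 6 ml LB and add one phage to roughly 10^4 PFU/ml. Make three cultures per pair and shake them at 37°C. Add a proven host as a positive control, phage in sterile LB to measure carryover, and uninfected isolates to catch prophages or colicins acting on the counting strain.

On days one and two, take a sample and then pass each culture 1:100 into fresh LB. Take the last sample on day three. Filter every sample, or use chloroform if the phage tolerates it, and spot dilutions on the assigned strain.

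The two passages dilute your input ten-thousandfold, to around 1 PFU/ml. One plaque in an undiluted 5 µl spot represents 200 PFU/ml, so sustained counts well above carryover mean "replicates in liquid", provided the controls are clean. Loss of a phage that prospers on its proven host means "no infection detected". Growth that emerges late or in just one culture may be a mutant and should be rechecked from the starting stock. Record these calls beside the plate scores.

Finally, measure suppression by following OD600 with and without phage at one phage per cell, discarding readings once aggregates form. Normal growth does not rule out infection, but sanitation requires killing. Seek new phages for isolates that remain uninfected or unsuppressed.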